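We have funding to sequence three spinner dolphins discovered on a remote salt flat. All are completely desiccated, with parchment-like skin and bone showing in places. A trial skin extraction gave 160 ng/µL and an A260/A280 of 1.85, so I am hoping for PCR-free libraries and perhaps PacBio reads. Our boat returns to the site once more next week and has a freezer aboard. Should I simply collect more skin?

Bring back muscle as well, and give it priority. Your readings describe amount and purity but say almost nothing about fragment length. In carcasses this dry, frozen muscle can hold more intact DNA than skin, probably because it was shielded from the elements.

1. Remove deep muscle from below and behind each dorsal fin. Collect enough for several extractions, since recovery is erratic and sometimes barely detectable.
2. Seal it in bags and put it straight into the freezer at −20 °C. Do not add ethanol, which may leave you with shorter fragments.
3. Keep backup skin in 96% ethanol.
4. Digest muscle for about 1.5 hours and skin overnight.
5. Compare both by automated electrophoresis. The evidence for muscle is slim and labs disagree, so let your traces decide.
6. Check integrity, quantity, and purity individually against the provider's limits. Below about 20 ng/µL, odd absorbance ratios alone do not justify rejection.
7. Sequence shallowly first, because long fragments could be microbial.

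Budget for short reads, as neither tissue is likely to meet PacBio requirements.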